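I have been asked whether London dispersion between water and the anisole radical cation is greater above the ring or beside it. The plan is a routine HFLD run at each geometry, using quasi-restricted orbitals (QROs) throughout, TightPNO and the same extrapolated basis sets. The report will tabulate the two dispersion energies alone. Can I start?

Unequal basis quality could spoil such a comparison, but both geometries get identical treatment.

What makes me pause is the use of one constrained wavefunction everywhere, when only part of the calculation demands it. That can degrade the other part. For complexes like mine, total interaction energies are better with an unrestricted Hartree–Fock reference energy, possibly owing to spin polarization.

But that difference reaches an answer through the Hartree–Fock term, and my table won't contain it. My totals may well be off without affecting the comparison. Dispersion needs a restricted determinant anyway, and barely depends on which one.

I'll run both geometries with QROs as planned, read out the dispersion energies, and report which is larger in magnitude.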